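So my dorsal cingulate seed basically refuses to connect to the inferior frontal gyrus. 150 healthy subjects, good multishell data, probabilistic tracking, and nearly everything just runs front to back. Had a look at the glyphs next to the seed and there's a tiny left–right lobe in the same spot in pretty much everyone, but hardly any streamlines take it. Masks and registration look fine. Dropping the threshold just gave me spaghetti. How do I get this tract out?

Most likely the cingulum and neighboring front-to-back bundles are winning at every step. The tracker samples by lobe amplitude, so a lower threshold mostly adds noise. Restore your usual cutoff, keeping it below the small lobe's amplitude, and reweight the FODs to favor weak but consistent directions:

- Align subjects' FODs and sample a few hundred shared directions in the crossing white matter, avoiding the gray matter boundary.
- Divide each subject's native amplitudes there by the across-subject standard deviation for that voxel and direction, flooring near-zero deviations.
- Restore each voxel's total amplitude, refit spherical harmonics and track with unchanged settings.

This is untested with multi-tissue CSD, so report both versions. Gains should concentrate in ventrolateral prefrontal cortex and insula, along routes matching macaque tracing. Uniform gains suggest you've just flattened the FODs.

If that fails, steer into the lobe. In MRtrix:

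- Seed the white matter voxels containing it, using -seed_unidirectional and -seed_direction 1,0,0 (right hemisphere) or -1,0,0 (left).
- Exclude the midline and the cingulum about 10 mm ahead of and behind the seed.
- Include the gyrus with 2 mm of underlying white matter, cap length near 100 mm, and allow several million seeds.

Try ten subjects first. If streamlines veer up or down into the corona radiata, add a generous waypoint beyond it and try a 30 degree angle limit. Track backward from the gyrus too.

The lobe could be callosal, so follow it medially without the midline exclusion and see whether it enters cingulate cortex or crosses over.

If yields stay low, track on an FOD template from 30 to 40 subjects, warp the bundle back, and measure fixel fiber density from unmodified FODs. Avoid treating steered counts as connection strength, and run a control target, since enough seeds can produce almost any route.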